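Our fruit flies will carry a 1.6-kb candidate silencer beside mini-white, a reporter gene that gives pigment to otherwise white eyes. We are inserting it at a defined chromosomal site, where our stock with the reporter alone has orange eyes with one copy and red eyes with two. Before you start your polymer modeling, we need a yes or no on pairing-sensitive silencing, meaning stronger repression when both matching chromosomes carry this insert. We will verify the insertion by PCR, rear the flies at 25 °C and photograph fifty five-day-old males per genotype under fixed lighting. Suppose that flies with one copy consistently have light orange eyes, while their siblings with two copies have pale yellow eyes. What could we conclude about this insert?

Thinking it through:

Mini-white pigment normally rises with copy number, as the reporter-only stock confirms at this site by going from orange to red. If each copy of the new insert were repressed independently, two copies would supply about twice the product of one, and the eyes would be darker than light orange. Pale yellow means that two copies together yield less than one alone, so output per copy has fallen by more than half. Pigment need not be proportional to expression for this to hold, provided it rises with expression.

The insertion site could have effects of its own, since neighboring chromatin can silence a reporter and a homozygous insertion can disrupt a local gene. However, the reporter-only flies occupy the same site and become red with two copies, so the site alone does not explain the reversal. An unrelated recessive eye color mutation is a remote alternative, as it would have to travel with this particular insert among siblings and happen to mimic the predicted effect.

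Temperature influences Polycomb repression, while age, sex and illumination affect real or apparent eye color. All four are matched here. Males carrying the insert on both homologs also imply an autosomal site, so X-linked dosage compensation does not complicate the comparison. A consistent difference across fifty flies per genotype is very unlikely to be sampling noise, and photographs are adequate because the inference rests on which group is lighter.

The answer would be yes, with high confidence. This insert shows pairing-sensitive silencing at this site in the stated sense, with stronger repression when both matching chromosomes carry it, and the comparison with the reporter alone attributes that behavior to the added 1.6-kb fragment. The light orange eyes also suggest mild repression of a single copy. The polymer modeling can proceed on that basis.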